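Dear student,

Anyone tracking protein disposal would expect that, once bafilomycin halts digestion, doomed proteins will pile up in lysosomes. After long treatment, some collect in the Golgi instead. The drug also stops acidification there, probably blocking their exit, so their true destination is missed. A reagent's reach can exceed the job we give it.

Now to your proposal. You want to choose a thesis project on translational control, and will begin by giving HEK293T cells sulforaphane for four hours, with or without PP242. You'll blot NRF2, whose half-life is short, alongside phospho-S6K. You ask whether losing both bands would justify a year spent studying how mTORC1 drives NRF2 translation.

You would be reading PP242 as others read bafilomycin, as though it touched a single process. If it also interrupts something else that NRF2 needs, you could spend that year on the wrong kinase. Bafilomycin's trouble is probably one pump in two places, whereas yours may be two targets, so a different inhibitor could separate them.

In these cells PP242 can stop NRF2 accumulating while Torin1, rapamycin and starvation allow it. That is probably an off-target effect, and a short half-life doesn't rescue the mTORC1 argument. Not every lab agrees, so find out in your own hands.

Run all four beside vehicle, with and without sulforaphane. Start Torin1 at 250 nM, and match PP242 to its suppression of phospho-S6K and phospho-4E-BP1. Take up the translation project only if Torin1 also blocks induction and genetics supports it.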